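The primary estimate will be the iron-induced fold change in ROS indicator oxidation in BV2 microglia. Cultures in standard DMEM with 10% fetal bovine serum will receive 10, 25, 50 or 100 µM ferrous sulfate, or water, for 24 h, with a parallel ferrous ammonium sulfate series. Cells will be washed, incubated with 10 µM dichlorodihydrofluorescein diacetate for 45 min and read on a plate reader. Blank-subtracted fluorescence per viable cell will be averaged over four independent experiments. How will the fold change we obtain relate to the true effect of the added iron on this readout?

Going through what enters the wells, I first notice that both salts bring sulfate, so their agreement cannot exclude a sulfate effect. But DMEM already contains about 0.8 mM sulfate. The top dose adds only 0.1 mM of iron-associated sulfate, or 0.2 mM with the double salt, and cells would need implausible sensitivity to this redox-inert ion for that to matter. The double salt's ammonium, at most 0.2 mM, is comparable to what glutamine breakdown supplies. Water is matched, and bicarbonate buffers the slight acidity.

Next I consider the medium. It and the serum supply roughly a few micromolar iron, which is the proper baseline for an effect of added iron. Ferrous iron will oxidize quickly, bind proteins and partly precipitate, so the doses are nominal additions, but that is part of the treatment.

Then I come to the wash and probe. Washing removes serum esterases and most extracellular iron, limiting oxidation outside the cells. Retained iron catalyses probe oxidation, which would trouble me if the claim concerned peroxide production. Here the quantity is indicator oxidation itself, so that catalysis belongs to the effect. Blank subtraction handles background, and dividing by viable cells handles losses from toxicity or washing.

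I therefore expect the fold change to be a fair estimate of the added iron's true effect on this readout, with no substantial systematic bias. The two salts should agree closely at equal iron concentrations, probably both rising with dose.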